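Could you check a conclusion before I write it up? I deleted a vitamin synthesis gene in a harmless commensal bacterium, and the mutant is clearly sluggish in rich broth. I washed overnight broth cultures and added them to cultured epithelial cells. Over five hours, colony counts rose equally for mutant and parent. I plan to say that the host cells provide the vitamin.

Hold that claim. Vitamin acquired from broth survives washing and can sustain hours of division, even in a sluggish mutant, because demand may differ on host cells. Pregrow both strains in defined medium with a vitamin dose that limits the mutant's yield but preserves viability, and also with ample vitamin. Repeat your assay for longer, with and without vitamin added back. If only the depleted mutant fails and supplementation rescues it, stores probably concealed a requirement. Evidence for this effect is narrow, so let these controls decide for your organism.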